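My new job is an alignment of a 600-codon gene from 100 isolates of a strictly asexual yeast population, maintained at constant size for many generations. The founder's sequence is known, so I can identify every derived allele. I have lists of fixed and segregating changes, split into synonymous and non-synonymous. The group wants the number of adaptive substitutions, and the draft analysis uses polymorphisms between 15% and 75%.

These data arise as whole genomes rise and fall together. A winning clone lifts its weakly deleterious mutations through high frequency into fixation. If I stop at 75%, I miss that relaxed constraint and risk calling the passengers adaptive.

I need a = kA − kS × PA/(PS + 1), with k fixed, P segregating, A non-synonymous and S synonymous. A ratio that is 0.05 too low adds 0.05 × kS false adaptations.

I will bin variants at 15% and 75%, computing R = PA/(PS + 1) and W, the bin's mean of i × (variants in i isolates), with empty counts included. Then I will bootstrap isolates for D1 = R(low) − R(medium), D2 = WA(medium) − WA(high) and D3 = 2WA(high) − WA(medium) − WS(high) × R(all).

If D1 is convincingly positive and the draft estimate is positive, I will remove the upper cutoff, still excluding fixed sites. Negligible D1 with negative D2 and positive D3 means competing clones, so the draft stands. Very negative D2 without positive D3 means background selection whatever D1 shows, and I would consider asymptotic MK extrapolation.

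Only simulations back these choices, so I will show both windows with counts.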